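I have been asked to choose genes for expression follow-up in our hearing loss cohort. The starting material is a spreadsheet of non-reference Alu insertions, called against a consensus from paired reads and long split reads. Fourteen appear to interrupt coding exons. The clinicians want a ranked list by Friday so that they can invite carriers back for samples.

Real coding insertions are rare, so a handful of artifacts could dominate my ranking. Checking for Alu overlap won't suffice, because Alu's ancestor, 7SL RNA, also matches the consensus and is annotated separately. I'll first strike anything within 200 bp of a 7SLRNA entry.

Next I need our fragment length. Ordinary pairs reach existing Alus from that far away, so pair-only calls within that distance go too. Calls with long, uniquely anchored split reads can stay beside Alus, since they cross the junction. These distances are approximate, so I'll confirm survivors by PCR.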